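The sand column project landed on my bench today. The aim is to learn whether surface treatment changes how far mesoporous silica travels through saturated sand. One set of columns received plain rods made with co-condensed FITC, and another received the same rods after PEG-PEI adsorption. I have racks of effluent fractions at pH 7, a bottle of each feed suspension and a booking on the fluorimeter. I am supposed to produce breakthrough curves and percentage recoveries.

A quick calculation from the plain rods' calibration would count coated rods as trapped in the sand when they were actually sitting in my tubes. Adsorbed PEG-PEI can cut fluorescein emission to between about a fifth and a twentieth in neutral buffer. I might have predicted brightening from the positive charge, but zeta potential does not describe the embedded dye's surroundings.

I therefore need two dilution series, one from each feed bottle, both prepared in particle-free effluent. I will add NaOH to 1 M in these, the blanks and the fractions, then leave them rocking overnight so that the silica dissolves and frees its dye. Tomorrow I will excite at 490 nm, collect at 520 nm and calculate concentration as (signal − blank)/slope for the appropriate feed. Summing concentration times fraction volume gives the recovered mass, though any leached dye will count too.

The size of the dimming is poorly established across materials and buffers. I will measure my own blank-corrected ratio of coated to plain signal at matched silica concentration, before and after digestion. Movement towards 1 would implicate the dye's environment, while a lasting gap would suggest lost label.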